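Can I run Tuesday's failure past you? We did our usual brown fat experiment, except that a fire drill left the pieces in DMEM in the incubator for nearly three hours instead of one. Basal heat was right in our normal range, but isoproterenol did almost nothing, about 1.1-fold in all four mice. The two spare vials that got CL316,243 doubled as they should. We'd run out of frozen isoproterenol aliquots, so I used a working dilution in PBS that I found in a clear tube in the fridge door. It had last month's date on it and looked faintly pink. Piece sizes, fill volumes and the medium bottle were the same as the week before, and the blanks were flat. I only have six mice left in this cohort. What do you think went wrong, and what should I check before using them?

The isoproterenol had almost certainly oxidised. It degrades readily when dilute, at neutral pH and exposed to light, and the pink colour is characteristic of its oxidation products. Normal basal heat and a doubling with CL316,243 show that the tissue could still mount a thermogenic response, and mouse brown fat generally keeps well for up to six hours in DMEM at 37 °C, so the fire drill is an unlikely explanation. Isoproterenol also activates the beta-3 receptors that CL316,243 targets, so an adequate dose should have worked.

Make a new stock from powder, for example 10 mM isoproterenol hydrochloride (about 2.5 mg/mL) in 1 mM HCl, and freeze single-use aliquots protected from light, ideally at minus 80 °C. Dilute just before use and discard the leftovers. If the powder is discoloured, replace it.

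Before committing the cohort, test it on tissue from a surplus mouse, or on just one of the six if there are no others. Use the normal one-hour incubation and run vehicle, fresh isoproterenol at your usual dose and CL316,243, in duplicate if possible. If there is tissue to spare and you want to rule out the fire drill directly, hold a few pieces in the incubator for three hours before giving fresh isoproterenol.

If fresh isoproterenol gives its usual response, go ahead with the rest. In the unlikely event that it works at one hour but not at three, the delay also mattered, and your normal timing is the fix. If only CL316,243 works, check the dilution arithmetic and try 0.1, 1 and 10 µM from a new lot. CL316,243 is your fallback, provided a beta-3 response answers your question, though you couldn't pool those results with earlier isoproterenol runs.

Exclude Tuesday's isoproterenol results as a reagent failure. The basal readings should be usable with the longer incubation noted. For the remaining mice, I'd include one CL316,243 vial each, since those spares are what made this failure interpretable.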